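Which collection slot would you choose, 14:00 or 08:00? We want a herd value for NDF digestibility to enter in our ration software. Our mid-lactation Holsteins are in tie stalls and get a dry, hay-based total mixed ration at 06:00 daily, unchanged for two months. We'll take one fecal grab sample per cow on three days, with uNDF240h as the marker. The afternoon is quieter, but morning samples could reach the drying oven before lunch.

Best answer: People usually ask whether the cows have adapted to the diet, but two months is ample.

What I'd look at is that either slot lets one moment stand for a whole day in an animal that lives by a routine. When a quantity rises and falls with that routine, returning at the same hour catches the same part of the wave. More visits make the estimate steadier without bringing it closer to the daily average.

Here the routine is set by feeding, and the wave is in fecal uNDF240h, the fiber left after 240 hours of fermentation. It probably arises because meals and rumination move digesta unevenly. The marker swings proportionally more than fecal NDF, so a marker-poor sample gives low digestibility. Your 08:00 slot, two hours after feeding, would probably tell the software that the fiber is one to three points less digestible than it is over the day.

With a dry ration delivered once each morning, marker and calculated digestibility tend to be lowest 0–4 hours after feeding and near their peak at about 12 hours. Take the 14:00 slot on all three days, since eight hours should be closer to the daily mean. If afternoons become impossible, collect at 18:00 and again at the next 06:00 delivery, and average the two so that high and low roughly cancel.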